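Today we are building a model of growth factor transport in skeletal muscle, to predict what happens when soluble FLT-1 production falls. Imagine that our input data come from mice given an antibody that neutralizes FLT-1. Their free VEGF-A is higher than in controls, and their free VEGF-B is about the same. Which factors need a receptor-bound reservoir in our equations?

Most of you would start by setting the VEGF-B reservoir to zero. But an antibody can free one factor while its competitor stays attached, so you might be deleting a substantial store.

Ask for a plate experiment first. Preload FLT-1 with each factor separately, then add antibody or isotype, keeping the factor's concentration steady. After roughly six hours, wash and measure what is retained. Release equals one minus the background-corrected antibody-to-isotype ratio. If VEGF-B won't budge, keep its reservoir as an unknown until someone measures the complexes or knocks down the receptor.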